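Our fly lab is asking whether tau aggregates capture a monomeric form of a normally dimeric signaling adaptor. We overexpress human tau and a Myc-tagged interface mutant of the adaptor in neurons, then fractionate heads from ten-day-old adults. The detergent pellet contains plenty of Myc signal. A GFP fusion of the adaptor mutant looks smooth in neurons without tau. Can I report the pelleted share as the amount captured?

That figure would credit tau with any adaptor that becomes insoluble unaided. Overexpressed monomeric human SOD1 pellets heavily by itself although its fluorescent fusions look soluble, so smooth GFP offers no guarantee. Your adaptor may differ and needs testing directly.

Fractionate flies expressing the Myc construct without tau, matching driver, expression level, age and detergent. Divide pellet signal by supernatant signal, and compare with wild-type adaptor and a known aggregator. Use pelleting to indicate capture only if that baseline is near wild type. Otherwise, seek independent evidence of association.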